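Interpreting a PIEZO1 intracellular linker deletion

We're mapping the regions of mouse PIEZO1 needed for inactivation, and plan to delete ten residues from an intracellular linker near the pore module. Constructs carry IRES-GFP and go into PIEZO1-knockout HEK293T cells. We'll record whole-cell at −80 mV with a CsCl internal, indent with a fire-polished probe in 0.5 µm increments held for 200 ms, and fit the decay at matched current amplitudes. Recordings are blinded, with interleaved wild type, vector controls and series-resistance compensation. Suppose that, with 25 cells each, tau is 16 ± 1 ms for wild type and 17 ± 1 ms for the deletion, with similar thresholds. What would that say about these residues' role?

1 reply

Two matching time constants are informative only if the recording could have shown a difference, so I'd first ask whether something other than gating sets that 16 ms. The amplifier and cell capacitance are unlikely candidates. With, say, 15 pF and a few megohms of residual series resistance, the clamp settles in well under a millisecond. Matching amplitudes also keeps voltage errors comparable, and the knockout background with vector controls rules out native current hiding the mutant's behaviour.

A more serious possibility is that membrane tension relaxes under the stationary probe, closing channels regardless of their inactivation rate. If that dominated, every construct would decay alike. Poking does reveal some slow mutants, but does that guarantee it would reveal this one? A mutation that also slows deactivation could stand out, while one affecting only inactivation could be hidden as the tension fades. Nothing in your design holds tension constant or tests whether the closed channels can reopen.

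I can't reason out how much would be hidden. For that I rely on a small amount of experimental evidence, which suggests that poking tends to understate inactivation defects, sometimes enough to make a clearly impaired mutant resemble wild type. Not every lab finds this, and deactivation's contribution is inferred, so it needs checking in your hands.

I'd therefore leave these residues' role open, and say only that decay during indentation was not detectably altered. Make cell-attached pressure clamp the deciding assay, including for constructs that poke normally. Compare the current remaining after 500 ms at about −60 mmHg, and compare −60 mmHg test peaks with and without a preceding 500 ms at −20 mmHg. More sustained current and less loss of availability than wild type would indicate impaired inactivation despite the matching taus.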